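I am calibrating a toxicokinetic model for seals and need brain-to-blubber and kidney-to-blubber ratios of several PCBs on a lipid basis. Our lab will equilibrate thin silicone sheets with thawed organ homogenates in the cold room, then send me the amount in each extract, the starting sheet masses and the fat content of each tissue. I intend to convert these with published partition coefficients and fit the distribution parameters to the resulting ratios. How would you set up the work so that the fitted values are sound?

Silicone takes up lipid from tissue, and the weight it gains does not follow the tissue's fat content. In cold marine mammal homogenates, sheets gain about half as much in brain as in the leaner kidney. Absorbed lipid brings PCBs into the extract, so unequal uptake distorts your ratios, and the model would fit that distortion as seal physiology. Scaling by fat content would rank these two organs backwards, and one shared value would hide their difference.

Ask the lab to proceed as follows.

1. Weigh every clean, dry sheet on a microbalance and record its mass, m. Gains average about 1% but can be just a few tenths of that.
2. Equilibrate with enough tissue to keep PCB depletion under 5%. One workable schedule for 125–350 µm sheets at 4 °C is 48 hours unmixed in blubber, or 72 if it is lean. Brain and kidney take seven to nine days, with the sheets moved eight to ten times daily.
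3. Wipe each sheet, rinse it briefly with water, dry it and reweigh it before extraction. Calculate f = (final mass − m) / m.
4. Run triplicate sheets and blanks for every organ. Establish that the gain stands above weighing noise and agrees with the lipid extracted from the sheets, less the blanks.
5. Calculate the polymer concentration as C = A / [m(1 + Kf)], where A is the blank-corrected amount and K is the congener's lipid/PDMS partition coefficient. Use 23 as a rough stand-in where K is missing.
6. Multiply C by K for the lipid-based concentration, and form your ratios.

Provided the gain is equilibrated lipid and K is 23, skipping the correction adds 23% for every 1% gained. Individual gains are the sensible starting choice, though they won't necessarily outperform organ means, which you should use if noise dominates. Fit the model only after the checks pass and the ratios are corrected.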